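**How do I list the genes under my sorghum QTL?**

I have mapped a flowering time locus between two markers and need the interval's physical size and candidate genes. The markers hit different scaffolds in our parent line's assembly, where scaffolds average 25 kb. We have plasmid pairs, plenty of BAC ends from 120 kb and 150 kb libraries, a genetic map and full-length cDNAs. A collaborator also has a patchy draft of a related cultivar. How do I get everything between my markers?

The usual move is to link scaffolds with the BAC ends and read off the interval, but your inserts jump five or six scaffolds at a time. Even with plentiful ends, neighbors fall into separate, interleaved chains. The chain carrying your markers would show gaps where real candidates belong, and the whole assembly would be too long. Fingerprint maps are too coarse to fix that.

You need intermediate links first, and your collaborator's draft can provide them without new sequencing. Require two pieces of evidence for every join.

1. Use up your plasmid pairs, from the shortest inserts to the longest. If scaffolds then approach BAC length, skip to step 5.
2. Confirm that the draft was built independently and is collinear with your genetic map, since borrowed order can mask rearrangements. Patchiness is fine, because its breaks will mostly miss yours. If it is unsuitable, substitute 40 kb fosmid end pairs for steps 3 and 4.
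3. Align the assemblies, choosing an identity threshold from their single-copy divergence. Chain good hits into unique anchors by dynamic programming, allowing small gaps for polymorphic repeats.
4. Join your scaffolds wherever anchors put them in succession on one scaffold of the draft. This step matters most. Adopt order, orientation and approximate spacing only. Imported bases would give you the wrong cultivar's alleles.
5. Add the 120 kb BACs, then the 150 kb BACs, and anchor to the map.
6. Estimate genome size from your original scaffolds plus unassembled reads, because borrowed gaps describe the other cultivar. A much larger super-scaffold span suggests interleaving.
7. Plot genetic against physical positions. Conflicts present in both independent assemblies point to map errors. Count cDNAs aligning intact to mapped sequence, and verify that unplaced pieces are gene poor.

Support for this approach comes from a single pair of subspecies, so take those checks seriously. Then extract the genes between your markers and report the interval's length as approximate.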